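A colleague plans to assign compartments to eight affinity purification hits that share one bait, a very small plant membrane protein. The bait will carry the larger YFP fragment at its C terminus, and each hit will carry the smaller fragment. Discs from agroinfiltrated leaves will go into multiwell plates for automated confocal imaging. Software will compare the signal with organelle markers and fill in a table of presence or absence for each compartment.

The absence calls are the weak point, because every well relies on the same bait fusion. A very small membrane protein can fluoresce with its partner under either assignment of fragments, yet fail to show an entire organelle under one. If this bait's tag keeps it from a destination, all eight rows could share the omission, and their agreement would look reassuring. Imaging more fields would not expose it.

The plate should hold each hit in both pairings, in neighboring wells. It should also include both pairings with the bait tagged N-terminally, since changing ends can move a complex to another compartment. That makes four combinations per hit. Add the bait alone with a full-length fluorescent protein at each end, over a few inoculum densities.

Keep the markers, and have the software select cells independently of colocalization. Give each configuration its own column, and flag a compartment as tentative if only one column supports it. The screen should proceed with this wider layout, with no entry reading "absent" until the whole set has been examined.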